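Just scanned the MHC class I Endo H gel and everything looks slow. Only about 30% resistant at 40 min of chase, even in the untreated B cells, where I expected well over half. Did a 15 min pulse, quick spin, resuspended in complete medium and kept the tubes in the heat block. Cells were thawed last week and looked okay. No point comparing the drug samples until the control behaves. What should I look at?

My first suspect is temperature. ER export slows sharply below 37°C, and tubes in a dry block can run several degrees under the display, especially if they fit loosely. Cool medium or a chilled centrifuge adds a further lag. Put a thermometer in a mock tube handled the same way, then switch to a room temperature spin, prewarmed medium and a water bath.

Next come the chase conditions. Bicarbonate medium turns alkaline outside the incubator, and dense cells settle and run short of oxygen. Add 20 to 25 mM HEPES, keep to about two million cells per mL, and mix occasionally. Include about 2 mM each of cold methionine and cysteine so that labeling stops promptly.

The cells may also still be recovering, so check that they're doubling normally and over 90% viable. Incomplete digestion isn't the explanation, since it would make more protein look resistant.

Try untreated cells alone, splitting one pulse between block and bath, and sample at 0, 20, 40, 80 and 120 minutes. If only the bath behaves, you have your answer. If both are slow, give the cells another week or borrow an established culture. Check their HLA type and your antibody too: some alleles mature slowly, and HC10 sees free heavy chains, which stay largely sensitive, whereas W6/32 follows assembled molecules.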